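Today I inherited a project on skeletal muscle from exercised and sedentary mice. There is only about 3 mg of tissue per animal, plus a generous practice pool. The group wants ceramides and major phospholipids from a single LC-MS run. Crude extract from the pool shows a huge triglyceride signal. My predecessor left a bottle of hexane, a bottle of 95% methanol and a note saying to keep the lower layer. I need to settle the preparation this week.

Above all, I must replace that methanol with a batch containing an accurately measured 2% water. Ceramides do not simply follow phospholipids. At 5% water I should expect less than half the signal that dry methanol gives, whatever their chain length, while at 2% I should keep about three quarters and still shed most triglycerides and cholesteryl esters.

I will add class-matched standards, including deuterated ceramide, before extracting. They will correct for loss, though faint peaks will stay faint. Each dried extract gets 2 mL of hexane and 1 mL of the new mixture, three 30-second vortexes and five minutes in the centrifuge. I will save the hexane, dry the lower phase under nitrogen at 30°C, and run it less diluted than the crude material.

I cannot assume those rough figures hold for muscle. First I will partition the practice pool in triplicate at 0%, 2% and 5% water. For each class, I will divide the amount in methanol by the total in both layers, correcting for dilution and response. The driest condition that removes enough fat wins.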